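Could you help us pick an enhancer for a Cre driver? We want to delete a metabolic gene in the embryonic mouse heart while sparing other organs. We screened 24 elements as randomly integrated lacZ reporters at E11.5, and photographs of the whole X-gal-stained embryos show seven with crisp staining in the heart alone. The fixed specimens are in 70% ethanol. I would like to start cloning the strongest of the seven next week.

Section all seven candidates before choosing. The liver is dark with blood and tucked under the heart, which probably explains why its staining can go unnoticed even in crisp photographs. A driver active there could delete your gene in liver or blood cells.

1. Embed without xylene, since it can dissolve the blue product, and tell your histology service so. Use 20-minute baths of 80%, 95% and three changes of 100% ethanol, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0.

2. Cut 5 µm sections spanning heart and liver, keeping xylene out of dewaxing and mounting too. View some without counterstain and their neighbours with haematoxylin and eosin.

3. Check that the heart is still blue. Then search liver cells, including erythroblasts in the sinusoids, alongside a nontransgenic control. A positive needs stain on two sections per embryo and agreement among three independent embryos.

Clone the strongest candidate whose liver stays negative across independent embryos. The general miss rate is unknown, so only your slides can tell you how many will qualify.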